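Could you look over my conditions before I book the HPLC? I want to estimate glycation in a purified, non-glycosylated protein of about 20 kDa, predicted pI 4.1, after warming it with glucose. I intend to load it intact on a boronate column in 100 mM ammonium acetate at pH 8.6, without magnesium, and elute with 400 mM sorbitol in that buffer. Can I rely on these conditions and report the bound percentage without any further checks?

Yes, those are the right starting conditions. For at least one protein of this description, they cut binding of unstressed material to a few percent while letting little glycated protein through. The customary 250 mM buffer, or added MgCl2, enlarges that protein's control peak and likely overstates glycation.

Whether this carries over to your protein and column does need one short check. Inject unstressed and warmed material in duplicate at both 100 and 250 mM. You can wash with 100 mM acetic acid after each elution. If the control binds little even at 250 mM, use that strength. If it stays high at 100 mM, or the warmed sample no longer stands apart, examine the bound and flow-through fractions by intact mass spectrometry before choosing.

Don't dilute the buffer further, because repeatability suffers, and don't reduce the sorbitol, because the eluted peak shrinks.

If 100 mM brings your control down to a few percent and the warmed sample is clearly higher in both injections, adopt your conditions and report the bound percentage as estimated glycation.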